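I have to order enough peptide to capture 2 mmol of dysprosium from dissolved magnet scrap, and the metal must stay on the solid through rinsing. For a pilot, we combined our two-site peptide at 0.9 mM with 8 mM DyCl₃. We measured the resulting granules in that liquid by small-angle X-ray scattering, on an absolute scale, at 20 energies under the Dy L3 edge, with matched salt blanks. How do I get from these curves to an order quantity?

Your order is 2 mmol divided by x, the ions actually bound per peptide, so everything rests on x. Granules sitting in surplus DyCl₃ can take up salt that remains in the signal after blank subtraction. A uniform peptide–metal sphere would count this as capacity, even with chloride added for charge balance, and you might buy a tenth of what you need.

1. Decompose the data at every q with I = I_S + 2f′I_C + (f′² + f″²)I_R, using dysprosium's energy-dependent f′ and f″. Valid terms satisfy I_R ≥ I_C²/I_S.

2. Give the salt its own place in the model. Use lognormal spheres in which peptide·Dyₓ occupies volume fraction φ₁, peptide-free DyCl₃ occupies φ₂, and water takes the rest.

3. From mass densities dᵢ, formula masses Mᵢ and electron counts Zᵢ, obtain nᵢ = φᵢdᵢN_A/Mᵢ in Å⁻³. Then Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂) and n_Dy = xn₁ + n₂.

4. Refine against I_S = Δρ²P, I_C = Δρ·n_Dy·P and I_R = n_Dy²P at once. Here P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized amplitude. Let x, N, both densities, both fractions, the mean radius and the spread float.

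5. Scan x, refitting everything else, and repeat with different plausible density and fraction limits. The phases share a form factor, so chi-squared may allow a broad range. Discard values needing more metal than you supplied: if all the peptide aggregated, x cannot exceed 8/0.9, or about 8.9.

6. Before spending money, spin down, rinse and resuspend some pilot granules. Assay dysprosium by ICP-OES and peptide by ultraviolet absorbance. The salt model has had little validation, so let this assay decide if x is loose.

7. Size the order from x, never n_Dy/n₁. If x were 2, you would need 1 mmol of peptide, plus an allowance for any that stays dissolved. Confirm the capacity in real scrap solution, where other metals may compete.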